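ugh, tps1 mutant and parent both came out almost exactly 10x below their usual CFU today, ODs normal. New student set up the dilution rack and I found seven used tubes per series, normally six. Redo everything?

Probably not. An extra tenfold step would explain the seventh tube and the identical drop in both strains, with normal ODs.

1. Ask the student to walk through the volumes and which tubes were plated, before the rack gets cleared.
2. If there was an extra 1:10 transfer before plating, multiply the CFU by ten and note the correction. Ratios between samples diluted the same way stand regardless.
3. If nobody can confirm it, or counts are below about 30 per plate, replate from the original cultures, provided they're still usable. Only repeat the experiment if you need precise absolute counts from time-sensitive samples.

Keep the tps1 mutant on its usual galactose or other permissive medium if you replate, and prelabel the tubes with their dilutions next time.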